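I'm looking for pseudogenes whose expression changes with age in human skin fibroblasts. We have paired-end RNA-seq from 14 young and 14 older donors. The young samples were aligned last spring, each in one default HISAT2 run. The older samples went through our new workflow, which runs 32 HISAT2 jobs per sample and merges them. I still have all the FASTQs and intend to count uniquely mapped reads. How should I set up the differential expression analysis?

Realign before you count, because age currently coincides with how the reads were divided. HISAT2 learns splice sites as it runs, and these seem mostly to add candidate placements. A job with a small share of the reads may miss a spliced placement and call the remaining one unique. Your older donors could gain about 2% in unique reads with almost no change in alignment rate.

The effect on individual genes is not established. Processed pseudogenes are plausible trouble spots, though, because a read can fit both the pseudogene and its spliced parent.

1. Rerun the older samples unsplit, with the version, index and options used for the young samples.
2. For one older donor, compute 100 × (merged − unsplit) / unsplit for unique reads, secondary alignments and well-covered pseudogene counts.
3. Match that donor's unique reads by name and mate to see which changed location, and compare mismatch rates.
4. Build the count matrix from the unsplit alignments, then test age in DESeq2 or edgeR with your usual covariates.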